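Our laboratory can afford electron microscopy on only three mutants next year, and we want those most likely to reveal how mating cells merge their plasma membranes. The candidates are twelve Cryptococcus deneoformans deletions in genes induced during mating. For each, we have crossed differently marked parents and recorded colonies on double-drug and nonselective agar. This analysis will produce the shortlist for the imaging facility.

We will choose mutants by directly observed cell fusion. Ranking by colony loss could waste the imaging budget, since counts reflect fusion multiplied by outgrowth. Although this species can form dikaryons, its nuclei often fuse early. Losing KAR5 from even one parent lowers counts about three- to fourfold while leaving cell fusion normal, and a similar candidate would look misleadingly attractive.

1. Establish nuclear timing in our background. Give the parents different nuclear colors and inspect early products. Accept karyogamy only when one nucleus contains both colors, because unisexual growth also yields monokaryons.

2. Pilot a dilution series. If karyogamy is early, add platings with three to four times more cells to keep weak crosses countable.

3. Cross each candidate with wild-type and mutant partners, alongside a wholly wild-type cross. A normal partner cannot be assumed to rescue it.

4. Calculate dilution-corrected frequencies as double-resistant colonies over nonselective colonies. Set R equal to mutant frequency divided by wild-type frequency.

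5. Obtain the deciding measurement. Label one parent fluorescently and, after 24 hours, examine about 100 pairs joined by conjugation tubes. Set F equal to the fraction with signal in both cells divided by the corresponding wild-type fraction.

6. Shortlist up to three mutants with reproducibly low F. A cross in which both parents lack PRM1 will serve as the fusion-defective control. Set aside candidates with low R and normal F, using R/F as a rough measure of their outgrowth only if pairs form equally often.

7. Examine those set aside for accumulated products with unfused nuclei, and follow individual products where possible. Without tracking, arrest or death is only inferred.

The expected KAR5 effect comes from few strain backgrounds, and Kar5 may have other roles, so our pilot will govern plating. The shortlist will make no prediction about solo unisexual development.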